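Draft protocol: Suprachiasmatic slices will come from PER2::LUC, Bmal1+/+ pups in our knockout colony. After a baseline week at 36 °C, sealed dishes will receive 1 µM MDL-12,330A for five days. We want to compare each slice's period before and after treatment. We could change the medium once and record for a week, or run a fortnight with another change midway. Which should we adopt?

Evaporation is the usual worry in long recordings, but your dishes are sealed.

Judging recovery after a single change can mislead when tissue has a defect that makes it harder to restart. Bmal1-null slices usually stay arrhythmic after this treatment until their medium is replaced a second time. Although the cause is unknown, the delay belongs to the mutant tissue. Your pups come from that colony but carry two working copies of the gene, and wild-type slices recover immediately. Adopt the shorter schedule.

1. Lift each insert into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin.
2. Seal the new dish and record for a week at 36 °C.
3. Subtract drift and compare peak-to-peak intervals with that slice's baseline.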